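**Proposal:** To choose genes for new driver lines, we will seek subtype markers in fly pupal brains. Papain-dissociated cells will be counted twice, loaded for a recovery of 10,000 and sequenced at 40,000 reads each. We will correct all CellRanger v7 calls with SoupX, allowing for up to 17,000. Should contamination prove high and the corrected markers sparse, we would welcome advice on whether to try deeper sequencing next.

**Review:** The plan allows many more objects into the analysis than the loading should yield, and then uses them to decide how much to subtract from everything. When a correction is calibrated partly on objects that are nearly pure background, it tends to come out too large, and weak real signals are erased.

Up to 7,000 of your calls might be empty droplets or damaged cells, and the weak signals are your candidate markers. You could conclude that subtypes lack useful genes, and buy reads that leave the fault in place.

Try revisiting the calls first. Surplus low-UMI barcodes from CellRanger v7 can raise SoupX's estimate severalfold, probably because empty droplets score as almost entirely contaminated. If an overcalled library has a separate low peak on its log UMI histogram, rerun it with `--force-cells=12000`. A remnant of the peak shows that you have reached past the good cells; without one, try 14,000. Remove the remnant at that library's trough, sparing any cluster with distinctive markers. Then recluster, rerun SoupX with the full raw matrix, and repeat the marker search before ordering more sequencing.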